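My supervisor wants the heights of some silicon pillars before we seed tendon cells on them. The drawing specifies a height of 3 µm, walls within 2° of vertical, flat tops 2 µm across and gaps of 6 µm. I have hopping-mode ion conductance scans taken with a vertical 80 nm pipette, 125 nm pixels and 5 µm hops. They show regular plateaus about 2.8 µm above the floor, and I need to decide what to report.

The tops are 2 µm wide, which is 25 apertures or 16 pixels. That settles whether the pipette can detect these pillars.

Steep features can drop out of a vertical scan when their walls barely obstruct the current and their apex is no wider than the aperture and well below the pixel spacing. The pipette then carries on to the substrate. My walls are steep, but each pillar presents a broad surface directly beneath the opening, so the current reaches the setpoint there just as it does over the floor. The hops clear the pillars, and the gaps leave ample room to reach the bottom. I have no reason to tilt the approach.

I will level each image with a plane fitted to the floor, then subtract the nearby floor height from the median of each plateau's centre. Edge pixels stay out because the pipette broadens the outline. I will report the mean and spread across pillars, taking the roughly 2.8 µm reading as their real height.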